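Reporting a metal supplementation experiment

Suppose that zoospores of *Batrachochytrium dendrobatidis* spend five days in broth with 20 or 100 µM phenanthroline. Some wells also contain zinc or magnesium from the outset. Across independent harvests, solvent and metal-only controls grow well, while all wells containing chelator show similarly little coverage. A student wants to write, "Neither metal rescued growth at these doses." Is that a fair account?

A statement of this kind can be incomplete when a metal's benefit emerges only after exposure. That happens in the related species *B. salamandrivorans*. Zinc and magnesium give it no detectable help during five days in broth with 20 µM phenanthroline, but partly restore growth over four subsequent days in plain medium. For that species, or an untested one, a negative verdict should wait until the chelator dose has been bracketed and regrowth has been compared with that in identically handled chelator-only wells.

The student's organism, however, is *B. dendrobatidis*, and the doses are 20 and 100 µM. Under these conditions the delayed benefit is absent. Four days in plain medium reveal no advantage from either metal, so the ordinary reading gives the right answer. The healthy controls show that the spores could grow and that the supplements were tolerated.

The sentence is also properly limited, since it makes no claim about other concentrations or chelators. The student should keep it, giving the species, medium, doses and exposure time alongside.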